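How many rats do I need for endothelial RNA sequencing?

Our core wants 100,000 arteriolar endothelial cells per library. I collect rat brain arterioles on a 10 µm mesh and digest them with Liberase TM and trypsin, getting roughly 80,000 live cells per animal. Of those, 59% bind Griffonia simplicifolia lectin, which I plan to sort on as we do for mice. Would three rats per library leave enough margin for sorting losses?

Best answer: The cells that bind this lectin in such rat digests are probably vascular smooth muscle, while CD31-positive endothelium stays unstained. Borrowing your mouse gate could therefore give you good libraries from the wrong cell type. Base both the sort and the animal budget on CD31.

First stain a pilot aliquot with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b in another color. Evidence for this binding pattern is limited and labs disagree, so see for yourself whether lectin and CD31 mark separate populations. Substantial overlap would mean that lectin alone cannot identify smooth muscle either.

Next measure the fraction of live singlets that are CD31-positive and CD11b-negative, and calculate:

Rats per library = 100,000 / (80,000 × endothelial fraction × sort recovery).

Round upward. The endothelial fraction may be only half your lectin figure or less, so you could need around twice as many animals as planned. Before sequencing, use quantitative RT-PCR to confirm that the CD31 fraction is enriched for endothelial markers and that Acta2 and Myh11 concentrate in the lectin fraction.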